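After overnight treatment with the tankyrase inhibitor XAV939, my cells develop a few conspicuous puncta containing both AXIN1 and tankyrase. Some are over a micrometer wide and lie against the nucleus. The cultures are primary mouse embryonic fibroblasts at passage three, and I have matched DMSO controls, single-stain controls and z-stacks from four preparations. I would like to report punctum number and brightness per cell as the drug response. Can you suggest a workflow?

Use ordinary spot analysis on all the puncta. The deciding detail is that these are primary mouse fibroblasts. In the HEK293 family, an inhibitor can brighten AXIN1 and tankyrase already held in aggregates by the adenoviral protein E1B-55k. That is seen unevenly across labs, and you should stain for it if you ever move to those cells. Your fibroblasts do not carry the protein, so it cannot account for these puncta, however large or close to the nucleus they are.

Start by ruling out bleed-through with the single stains. Outline each cell, detect puncta through the full stack, and use identical settings for DMSO and XAV939. Make sure the brightest objects are not saturated.

For 100 or more cells in each group, measure double-positive counts, volumes and background-subtracted intensities, along with the diffuse signal. Summarize by preparation and make a paired comparison across the four.

You can report an increase as drug-induced accumulation of AXIN1 and tankyrase in puncta. A claim about faster β-catenin degradation would need its own measurement.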